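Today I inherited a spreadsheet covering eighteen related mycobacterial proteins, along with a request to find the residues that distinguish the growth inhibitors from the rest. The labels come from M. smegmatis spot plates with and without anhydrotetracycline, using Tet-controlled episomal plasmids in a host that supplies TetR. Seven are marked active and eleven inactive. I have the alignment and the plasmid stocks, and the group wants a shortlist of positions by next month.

My shortlist depends on those inactive labels. Induction can leave TetR partly repressing, even at higher doses, so an underexpressed inhibitor could make me discard the right residues.

Before comparing sequences, I will transform all eighteen plasmids into TetR-free cells and divide colonies per microgram by the empty-vector value. Normal yields in the uninduced TetR host will exclude bad DNA. Ratios repeatedly below about 0.01, a tentative cutoff I must check against my scatter, will move proteins into the active group. I will keep an inactive label only where intact constructs transform and grow normally without TetR.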